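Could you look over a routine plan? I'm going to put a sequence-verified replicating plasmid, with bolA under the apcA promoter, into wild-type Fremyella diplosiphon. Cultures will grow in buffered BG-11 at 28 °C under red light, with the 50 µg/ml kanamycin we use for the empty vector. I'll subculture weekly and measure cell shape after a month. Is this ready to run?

Most people would first worry about a cloning error, but your sequencing covers that. My concern is that the selection comes from a strain whose plasmid carries no harmful cargo. When resistance and a dosage-sensitive gene share a plasmid, more antibiotic probably favors cells with more copies, and those cells also make more of the protein. Surviving the drug can then mean dying of the product.

Your product is BolA, a shape regulator, behind a strong promoter. At 50 µg/ml you should expect to lose the cultures, and you might wrongly decide that the overexpression strain can't be made. Even a fivefold cut is too little.

This strain is sustainable at only about a tenth of the empty-vector dose, or slightly less. Use 3.5 µg/ml as the probable ceiling, keep a backup near 2 µg/ml, and include low-dose plates when selecting transformants. Early growth can overstate the sustainable dose about fourfold, so pellet a sample at every transfer and look for a blue or pink supernatant, which signals lysis. Check whether plasmid-free cells survive your dose, and if so, use early passages and verify the plasmid often. Before measuring shape, confirm elevated BolA by immunoblot against the empty-vector strain grown at the same low dose.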